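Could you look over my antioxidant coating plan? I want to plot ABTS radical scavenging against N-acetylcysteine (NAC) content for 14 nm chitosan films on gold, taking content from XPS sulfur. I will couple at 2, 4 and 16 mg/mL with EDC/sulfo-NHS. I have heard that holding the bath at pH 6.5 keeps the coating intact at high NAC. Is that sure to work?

No, although it deserves a try. Acidification is only one possible reason why these films thin at 8–20 mg/mL. For your 2 and 4 mg/mL films, yes, thickness is preserved with 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C.

Your horizontal axis is what is at stake. At 16 mg/mL, sulfur ordinarily rises severalfold, with about half bound to gold, probably because chitosan has been lost. Plotting that as grafted NAC would distort your curve.

Measure the pH of the complete 16 mg/mL mixture and hold it at 6.5 all hour. Compare every film by ellipsometry with a buffer-only control, since thinning need not raise sulfur. Include an EDC/sulfo-NHS-only film, as those reagents add about 3 nm and could hide loss. Discard films that are thinner than the buffer control, have a 162 eV peak, or show clearly more gold than low-NAC films.

Plot scavenging against the survivors' 164–165 eV free-thiol signal. If 16 mg/mL passes, repeat the series under pH control. Otherwise, end the curve at 4 mg/mL.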